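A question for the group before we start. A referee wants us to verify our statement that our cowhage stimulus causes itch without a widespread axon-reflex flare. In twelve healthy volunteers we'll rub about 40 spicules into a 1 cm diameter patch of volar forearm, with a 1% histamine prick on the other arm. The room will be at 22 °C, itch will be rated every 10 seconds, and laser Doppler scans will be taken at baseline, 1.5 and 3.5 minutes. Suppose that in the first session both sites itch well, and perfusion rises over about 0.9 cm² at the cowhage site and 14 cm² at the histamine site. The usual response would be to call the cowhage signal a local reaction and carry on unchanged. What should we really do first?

We should start with what the nerve endings receive. The spicules deliver a protease into a patch of about 0.8 cm², and the rubbing adds many tiny injuries. If the excited fibers produced a substantial axon reflex, impulses would run along their branches and dilate vessels well outside that patch. Our 0.9 cm² corresponds to a circle about 1.07 cm across, essentially the area we rubbed, whereas the histamine response is over 4 cm across.

Could we have missed a flare because too few spicules went in? That would worry us if the site had barely itched, but it itched well, and our claim concerns exactly that stimulus. Could the room be too cool, the volunteer a poor responder or the scanner too insensitive? The other arm gave 14 cm² under the same conditions, so this person can flare and we can detect it. Nor should histamine pricked into one arm suppress a local reflex in the other.

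Timing deserves a little more thought, because the protease has to leave the spicules before it acts. However, cowhage itch typically builds within the first minute or two, and axon-reflex dilation follows firing within seconds to tens of seconds and outlasts it. A widespread flare is unlikely to slip between our scans or wait until after them, and our ratings already show when the itch occurred relative to each scan.

That leaves the small rise itself. It could come from rubbing, local mediators or a very short-range neural response. Inactivated spicules or a local anesthetic might help separate these, but none of them contradicts our statement. We are claiming that there is no widespread flare, which allows for a vascular response under the spicules.

So we call the cowhage signal a local reaction and carry on unchanged through the remaining volunteers. We can be quite confident in that reading of this session, and the paired areas from all twelve will give the referee the general answer.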